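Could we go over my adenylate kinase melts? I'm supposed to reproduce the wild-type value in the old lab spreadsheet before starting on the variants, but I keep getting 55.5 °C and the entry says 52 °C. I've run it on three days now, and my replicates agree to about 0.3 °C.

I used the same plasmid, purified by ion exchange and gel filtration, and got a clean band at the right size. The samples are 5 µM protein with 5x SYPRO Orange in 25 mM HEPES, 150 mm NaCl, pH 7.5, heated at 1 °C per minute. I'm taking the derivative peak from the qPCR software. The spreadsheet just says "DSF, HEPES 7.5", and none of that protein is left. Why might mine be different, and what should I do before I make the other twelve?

Your 55.5 °C looks sound, and I'd adopt it as the reference. The old entry lacks the detail needed to reproduce it. The likeliest differences are:

1. The old salt, dye or additive concentrations differed. Try one plate with 0, 150 and 300 mM NaCl at 5x and 10x dye.
2. The ramp, instrument or analysis differed. Refit your curves with a Boltzmann model, and look for the original run file.
3. Your prep retains stabilizing nucleotide. An A260/A280 well above 0.7 would suggest this, so dialyse and remelt if it's high.

Stray metal is less likely but can also raise Tm, so add wells with 1 mM EDTA and look for a drop. Skip this if your adenylate kinase has a structural zinc.

Even if nothing gives 52 °C, confirm the plasmid sequence, record your full protocol and make the twelve variants. Purify them identically, and report shifts against frozen wild-type aliquots run on every plate.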